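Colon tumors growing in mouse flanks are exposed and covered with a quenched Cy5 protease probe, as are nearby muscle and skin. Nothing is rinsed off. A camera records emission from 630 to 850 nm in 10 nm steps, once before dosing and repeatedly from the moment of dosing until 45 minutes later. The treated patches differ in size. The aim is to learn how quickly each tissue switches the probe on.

Most people would first fit one dye spectrum and subtract the first frame. To see what that measures, consider where the light originates.

Activated probe, incompletely quenched intact probe, tissue and stage all contribute, and their signals approximately add:

I(λ,t) = a(t)A(λ) + u(t)U(λ) + b(t)T(λ) + s(t)S(λ).

If U is omitted, the fit assigns most of its light to A, the closest match. The reported activation becomes roughly a + ku, where k describes that misassignment. Subtracting the first frame leaves Δa + kΔu. The error therefore vanishes only when the amount of intact probe stays constant. Pooling makes it positive, while drainage and consumption make it negative.

Because U can be shifted relative to A, you can instead estimate both weights. Keep acquisition settings identical throughout.

1. Obtain each specimen's T, and S from the bare stage, using the pre-probe cube.
2. Obtain U from skin immediately after dosing, when a is nearly zero, and subtract that skin's autofluorescence. Compare it with probe in a tube. Tumor is unsuitable because activation can begin within a minute.
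3. Obtain A from tumor at maximal activation, around 30 minutes, and subtract its autofluorescence. Measuring on tissue includes binding and optical effects.
4. Fix these four spectra and fit every cube with nonnegative weights.
5. Sum a over each treated region and subtract its pre-probe value. Divide by area, and by applied volume if that varied, then plot against time.

The derivation requires distinguishable shapes, so peak-normalized A and U must differ more than replicates do. Skin should appear in the intact channel, with a staying low while it climbs in tumor. Confirm enzyme dependence with an inhibitor, since solvent and concentration also shift spectra, and analyze any rinsed specimens separately.

The shift may not hold for every probe or instrument, and the accuracy gained is unknown, so compare fits with and without U. If the shapes coincide or their weights trade erratically, use one dye spectrum, baseline subtraction and an inhibitor control.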